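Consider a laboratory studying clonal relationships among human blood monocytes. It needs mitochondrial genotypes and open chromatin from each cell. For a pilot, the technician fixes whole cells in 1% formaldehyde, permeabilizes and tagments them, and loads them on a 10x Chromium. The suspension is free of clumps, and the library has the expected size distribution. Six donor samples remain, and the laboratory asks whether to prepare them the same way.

The choice of fixative depends on the platform. Formaldehyde becomes a problem when this preparation is transferred to DNBelab C4, where it recovers a small mitochondrial share and cold methanol does much better. The suspected cause is that crosslinks hinder amplification in those droplets.

These monocytes were loaded on a Chromium, the instrument for which the formaldehyde protocol was developed. The laboratory should therefore keep its preparation. An advantage for methanol on C4 does not establish one here.

Fix each sample in 1% formaldehyde for 10 minutes at room temperature, quench with glycine and wash. Permeabilize with NP-40, leaving out Tween-20 and digitonin so that mitochondrial DNA stays with its cell. Then tagment and load as before, keeping the handling consistent among donors.

Apply the routine sequencing checks, starting with the pilot. Align to a reference in which nuclear copies of mtDNA are masked, and inspect mitochondrial depth, unique nuclear fragments and transcription start site enrichment. Confirm very rare variants independently before using them to define clones.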